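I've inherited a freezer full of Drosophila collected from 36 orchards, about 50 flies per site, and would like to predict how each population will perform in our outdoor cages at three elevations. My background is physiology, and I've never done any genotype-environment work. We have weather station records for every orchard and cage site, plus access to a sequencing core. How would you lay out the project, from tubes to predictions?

I'd sequence one pool per orchard, calculate genomic offset (predicted genetic mismatch) for each cage site, and test that against performance. The cages need live flies, so plan to recollect unless stocks survive.

Confirm species first, using males if melanogaster and simulans could be mixed. Extract each pool and request 50 to 100 times whole-genome coverage, piloting a few for DNA quality. Ask the core for allele frequencies.

Choose three or four weather variables that make physiological sense, then use lfmm2 and genetic.gap in the R package LEA to rank populations at each elevation. If the variables are correlated, fitting them together can give noisy effect sizes, so also calculate offset from one fit per variable, stacking the effects into one matrix, and let the cages test which predicts better. Check whether collection season or inversions drive the pattern.

Rear flies for two generations in common conditions, then measure population growth in replicated cages, perhaps for 12 populations spanning the predictions. The benchmark to beat is plain climate distance.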